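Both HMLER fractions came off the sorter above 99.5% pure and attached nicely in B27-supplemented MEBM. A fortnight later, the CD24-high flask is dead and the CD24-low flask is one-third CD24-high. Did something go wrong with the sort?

Probably not. The medium is the likeliest cause in both flasks. B27-supplemented MEBM is a sphere medium, and on adherent plastic it can let stem-like HMLER cells differentiate while the sorted non-stem fraction dies.

1. The CD24-high cells probably lacked the support they need to survive. Use DMEM/F12 (1:1) with 10% foetal calf serum, 10 ng/ml EGF, 10 µg/ml insulin and 0.5 µg/ml hydrocortisone, in which both fractions can keep their phenotypes for about a month.
2. The CD24-low cells probably switched state, which can happen within two weeks in sphere medium even after a clean sort. Still, gate tightly on CD44-high as well as CD24-low to exclude intermediate or CD24-dim epithelial cells.
3. Contaminating cells may have expanded, but this is less likely. Going from 0.5% to one-third takes six or seven extra doublings, in a medium where the pure fraction died.

The response to medium varies between labs, so grow both freshly sorted fractions in both media for two weeks and compare counts, morphology and staining. Include complete MEGM if your parental line normally grows in it. Death and drift only in B27 would implicate the medium. If all cultures struggle, test for mycoplasma and thaw a fresh vial.

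Next time, collect into complete medium, seed fairly densely, feed every two to three days, and stain on days 0, 3, 7 and 14. A substantial CD24-high population by day 3 favours switching over outgrowth. If the CD24-low culture still drifts in the serum-containing medium, sort it a second time or screen single-cell clones.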